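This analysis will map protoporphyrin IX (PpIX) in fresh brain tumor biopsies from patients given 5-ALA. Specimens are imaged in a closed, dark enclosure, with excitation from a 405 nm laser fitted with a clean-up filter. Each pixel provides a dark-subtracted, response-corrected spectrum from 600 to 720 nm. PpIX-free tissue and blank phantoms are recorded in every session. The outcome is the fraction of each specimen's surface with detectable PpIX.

We will use a conventional decreasing background. An upward slope must be allowed when excitation comes from a filtered white lamp, because leaked red light reflects from tissue and can exceed autofluorescence. Our source is a filtered laser in a dark enclosure, so that contribution is absent, and the background should follow the falling autofluorescence.

Each spectrum will be fitted with nonnegative PpIX and photoproduct amplitudes plus b₀ + b₁(λ − 660)/60, subject to b₁ ≤ 0. Before processing specimens, we will confirm that the session blanks decline as expected and leave no systematic residuals.

Coefficient covariance will be estimated as s²(AᵀA)⁻¹, where s² denotes residual variance and A the design matrix. A pixel will count as positive when its PpIX amplitude exceeds its own 99.99% confidence half-width, since sensitivity varies with blood content. The outcome will be positive pixels divided by all tissue pixels.

Detection limits will be checked using dilutions and matched blanks at a contrast-to-noise ratio above three. Positive area will be reported as PpIX detection, without implying a histological diagnosis.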